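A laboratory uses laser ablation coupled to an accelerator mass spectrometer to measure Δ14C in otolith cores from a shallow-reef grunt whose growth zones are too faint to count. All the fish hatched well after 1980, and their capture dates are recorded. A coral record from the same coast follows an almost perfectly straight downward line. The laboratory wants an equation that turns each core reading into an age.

Reading dates straight off the coral line would build any difference between coral and fish into every age. To see why, let local otolith material formed at time t record

F(t) = a − bt,

where b is the positive rate of decline. A colony records its own patch of water, so a parallel coral series follows

C(t) = a + d − bt.

The offset d leaves R² unchanged. A core formed at T holds F(T), and solving C(t) = F(T) gives t = T + d/b. Because a later birth means a younger fish,

estimated age − true age = −d/b.

With d = 5‰ and b = 2.3‰ per year, every fish comes out about two years too young, however precise the instrument.

Geography cannot supply d, which can be positive even beside a river. Obtain F directly by measuring about 25 to 30 age-0 otoliths and archived adult otolith edges from several local sites, spanning three decades. Regress Δ14C on each sample's formation midpoint, check whether C really is parallel, and date the cores from F with its 95% prediction intervals. This holds only if the juveniles live in the water that F represents.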